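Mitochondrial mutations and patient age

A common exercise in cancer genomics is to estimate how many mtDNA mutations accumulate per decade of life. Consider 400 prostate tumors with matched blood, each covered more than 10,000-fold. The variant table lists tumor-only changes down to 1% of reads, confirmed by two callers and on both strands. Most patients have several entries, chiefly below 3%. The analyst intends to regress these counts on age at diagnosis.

Genuine mtDNA mutations are mostly heavy-strand C>T and light-strand T>C outside the control region, so a different spectrum can expose errors that depth and these filters miss. Such errors may inflate counts severalfold and distort the fitted rate. Before regressing, compare the spectra at 1–2%, 2–3% and 3–5% with that above 5%. Surplus transversions, particularly T>G, or weaker strand bias signal artifacts. Fit only counts above 5% unless each added band matches. Because this cautious default also discards real mutations, state that the rate applies above your threshold.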